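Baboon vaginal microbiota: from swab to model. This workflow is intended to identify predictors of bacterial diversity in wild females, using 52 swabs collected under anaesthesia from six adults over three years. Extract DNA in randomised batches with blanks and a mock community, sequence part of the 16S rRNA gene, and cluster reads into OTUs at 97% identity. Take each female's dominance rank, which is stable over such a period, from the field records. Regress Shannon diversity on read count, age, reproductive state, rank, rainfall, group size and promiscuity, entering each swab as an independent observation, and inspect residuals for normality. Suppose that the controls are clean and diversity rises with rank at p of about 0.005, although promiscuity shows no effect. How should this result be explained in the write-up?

Let's follow a bacterium onto the swab. It has been living on one female's mucosa, under her immune system and hormones, among neighbours descended from earlier residents. She is darted, and for some tens of minutes little changes for it. Then it meets air, a tube and a wait. It may die, but its DNA remains countable. To mislead us, it would have to multiply or degrade in storage, and do so differently according to rank. With prompt preservation that is unlikely, so we probably measure the community she carried.

Months later, we swab her again. Cycling or pregnancy may have reshuffled the community, but our bacterium's descendants still live in the same host, with the same anatomy, genotype and rank. So we have 52 swabs but only six independent observations of rank. Any lasting peculiarity of one or two females can appear as a rank effect, and neither clean blanks nor normal residuals will show it.

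How much resemblance would matter? With about nine swabs each, the variance of the rank estimate is understated by roughly 1 + 8 times the within-female correlation. A modest correlation of 0.2 gives about 2.6, shrinking our t statistic from around 2.9 to 1.8. With at most about four degrees of freedom for rank, we need 2.8 to reach significance at 0.05. Even slight host individuality would undo the result, and we have good reason to expect some.

We should therefore write this up as an exploratory pattern among six females, without the p of 0.005 or a mechanism based on status. Let's plot diversity by female and refit with a female random intercept and small-sample degrees of freedom, expecting rank to lose significance. The promiscuity result is also weak evidence of absence. These swabs are better suited to changes within females, such as reproductive state, while testing rank needs more animals.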